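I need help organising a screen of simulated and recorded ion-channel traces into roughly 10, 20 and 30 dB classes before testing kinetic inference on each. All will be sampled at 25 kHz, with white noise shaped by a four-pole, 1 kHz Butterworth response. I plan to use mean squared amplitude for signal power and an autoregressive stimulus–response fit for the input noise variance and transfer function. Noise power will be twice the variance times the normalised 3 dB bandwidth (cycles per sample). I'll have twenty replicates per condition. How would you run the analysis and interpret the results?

The noise estimate represents the white-noise power that passes through the filter. At 25 kHz sampling, a 1 kHz cutoff is 0.04 cycles per sample, so the formula gives 0.08 times the input variance. This treats the cutoff as perfectly sharp, whereas a real filter loses some power below it and passes some above it. A Butterworth response has no passband ripple, however, and with four poles its equivalent noise bandwidth is only about 1.026 times its 3 dB bandwidth. The resulting error is about 0.1 dB, against the roughly 5 dB needed to move a trace from a class centre to a boundary.

Mean squared amplitude responds to everything in the trace, including noise and baseline offset. With the closed-channel baseline set to zero, a trace containing no openings would read about 0 dB, well below the lowest class. Including noise in the numerator makes true ratios of 10, 20 and 30 dB read approximately 10.4, 20.04 and 30.004 dB. This is also too small to disturb the classification.

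The planned method is therefore adequate. Zero each baseline, fit the stimulus–response model, and express the transfer function at unit passband gain with the input variance scaled to match. Check that the fitted cutoff is near 1 kHz and the residuals are approximately white. Then calculate ten times the base-ten logarithm of mean squared amplitude divided by noise power, and assign classes using boundaries at 15 and 25 dB. The simulations should return their known ratios closely.

Run kinetic inference on the twenty replicates per condition, reporting bias and spread against the true rates for simulations and consistency for recordings. Performance should generally improve from 10 to 30 dB, although events shorter than roughly 0.2 ms will remain poorly resolved because of the filter.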